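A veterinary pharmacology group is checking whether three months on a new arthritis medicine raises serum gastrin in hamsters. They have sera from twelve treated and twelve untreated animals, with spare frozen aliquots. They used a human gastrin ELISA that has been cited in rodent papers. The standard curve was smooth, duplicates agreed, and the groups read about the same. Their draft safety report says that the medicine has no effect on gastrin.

**1. Do these data support the draft?**

Not yet, because nothing shows that the kit can detect raised hamster gastrin. Poor recognition, low sensitivity or serum background could flatten a real difference. Human standards and spikes do not test recognition of the hamster hormone, and a cross-reacting substance can dilute linearly. Even a narrow confidence interval therefore excludes nothing. The evidence for such failure is thin and concerns one kit in mice, so this kit needs testing before it is trusted or rejected.

**2. What should the group run?**

Above all, they need sera from several hamsters with established high gastrin, and from matched normals. Sustained, strong proton pump inhibition will serve if acid suppression is verified. They should match ages and fasting times, put blood on ice immediately, separate it cold and store serum at −80 °C, reserving unthawed aliquots.

One workable plate has 48 wells for study sera in duplicate, 16 for standards and blanks, 16 for four high and four normal controls, and 16 for spikes and serial dilutions. High serum should be diluted down into the normal range, because detecting a huge rise does not prove that a doubling would show.

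**3. How should they reach a conclusion?**

They should judge the controls first. The fold change is exp(mean ln high − mean ln normal), and its interval comes from exponentiating the Welch limits for the log difference. If separation is absent or far smaller than expected, the run is uninformative even if spikes and dilutions pass. They should then retest with an assay shown to detect raised hamster gastrin, such as a validated radioimmunoassay.

If the controls pass, they can compare treated and untreated animals in the same way. Finally, they should count parietal cells per gland at matched sites or measure maximally stimulated acid secretion, which luminal pH reflects poorly. Normal gastrin despite reduced secretory capacity warrants a second assay.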